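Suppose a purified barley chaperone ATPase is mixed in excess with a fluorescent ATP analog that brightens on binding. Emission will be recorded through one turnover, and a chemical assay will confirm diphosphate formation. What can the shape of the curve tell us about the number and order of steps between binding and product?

Fluorescence is the sum of each species' concentration times its brightness. Let the initial complex have brightness B, bound product P, and free product U. With enzyme in excess, bound/free product equals [E]/Kd, so the bound fraction is f = [E]/([E] + Kd).

The net change after binding is therefore proportional to fP + (1 − f)U − B. This can vanish if release offsets brightening, or if product stays bound with unchanged brightness. A flat trace thus cannot exclude a step. Both are possible explanations for a missing phase. The limited experimental evidence comes from a helicase, so test the chaperone itself.

To obtain f, fit kobs = kon[diphosphate] + koff with labeled diphosphate in large excess, check koff by an unlabeled ADP chase, and use Kd = koff/kon with the post-mixing [E]. If a phase is missing, try another hydrolyzable analog, choosing tighter product binding when f is low.

For consecutive irreversible steps, mean times add: 1/k = 1/kstep + 1/kcleavage. Fast cleavage gives k ≈ kstep, so matching rates cannot establish order. Place a slow, concentration-independent phase before cleavage only if it persists with identically labeled ATPγS while hydrolysis is verified as negligible.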